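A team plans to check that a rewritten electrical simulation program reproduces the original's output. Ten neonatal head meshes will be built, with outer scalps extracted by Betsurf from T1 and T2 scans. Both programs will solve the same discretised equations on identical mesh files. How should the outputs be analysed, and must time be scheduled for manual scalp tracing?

The scalp is fitted to two images at once, and in such fits the less distinct image may bias the boundary. This is probably why adding T2 can nearly double Betsurf's mean scalp error in newborns. These meshes may well be locally wrong, which would matter when predicting a real infant's voltages.

Here, however, both programs receive identical geometry. A misplaced patch is part of the problem that each must solve, and a faithful rewrite will still return the same answer. No tracing or change of extraction is needed. The team should build the meshes as planned, subtract the outputs node by node, and compare each head's largest difference with a preset numerical tolerance.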